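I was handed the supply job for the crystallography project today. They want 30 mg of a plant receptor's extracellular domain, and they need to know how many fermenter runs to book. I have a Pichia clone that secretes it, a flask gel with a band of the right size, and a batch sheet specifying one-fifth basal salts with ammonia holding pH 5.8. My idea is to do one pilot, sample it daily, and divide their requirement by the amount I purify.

A rushed estimate could label a productive clone as hopeless. Salts this dilute start with little ammonium, pH control doesn't guarantee more, and sudden proteolysis can erase everything secreted. My daily sample might show only the aftermath, when nothing can be rescued.

So I'll weigh in 5 g/L ammonium chloride before setting the pH and inoculating, although ammonia remains my base. The benefit hasn't been rigorously established, so I'll follow ammonium and the full-length band on reducing gels at intervals of a few hours. Then I'll calculate bookings from intact yield.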